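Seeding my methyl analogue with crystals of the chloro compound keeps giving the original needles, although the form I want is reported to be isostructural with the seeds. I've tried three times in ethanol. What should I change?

My best bet is that the needles are nucleating before your seeds can act, so lower the supersaturation first. Saturate the ethanol with needles at about 35 °C, heat 10 degrees higher and filter warm into a clean vial to remove surviving nuclei. Cool to 2 or 3 degrees below saturation, seed, and hold overnight before cooling slowly.

The seeds could also be dissolving, since a solution saturated with the methyl compound can still dissolve the chloro one. Use a few percent by weight, freshly crushed, and confirm by powder diffraction that the batch is the right chloro polymorph.

To distinguish these, watch a seed under the microscope and run an unseeded control. Needles appearing equally quickly in both suggest excess supersaturation or contamination. If the seed rounds off, seed colder or presaturate with the chloro compound, accepting some incorporation.

If the seeds survive but nothing grows on them, try toluene, ethyl acetate or acetonitrile. Your target may also be metastable and converting, so harvest early, and check the powder pattern because habit alone can mislead.

Failing that, seed the supercooled melt, provided it melts cleanly, or crystallise with 10 to 20% chloro compound to encourage a solid solution. Use those crystals to seed pure methyl solution, then repeat to dilute out the chloro compound.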